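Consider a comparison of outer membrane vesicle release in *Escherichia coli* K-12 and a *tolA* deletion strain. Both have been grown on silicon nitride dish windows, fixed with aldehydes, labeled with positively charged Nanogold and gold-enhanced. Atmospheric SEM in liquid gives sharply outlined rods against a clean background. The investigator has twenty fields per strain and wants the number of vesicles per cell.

Counterstain the membranes and collect new images before counting. Gold can outline cells beautifully while leaving vesicles indistinct, probably because such small surfaces collect too little metal. A real strain difference may therefore disappear.

Use modified NCMIR staining, working in a fume hood. Rinse with 0.15 M cacodylate containing 2 mM calcium chloride, pH 7.4. Apply the following at room temperature unless specified, washing with distilled water after each.

1. Use 2% osmium tetroxide with 1.5% potassium ferricyanide in that buffer for 20 minutes.
2. Add filtered 1% thiocarbohydrazide for 20 minutes.
3. Add 2% aqueous osmium tetroxide for 30 minutes.
4. Leave in 2% aqueous uranyl acetate overnight at 4 °C.
5. Finish with 0.4% lead citrate for 2 minutes.

Image at 30 kV under about 10 mg/mL glucose. Trust low counts only if purified vesicles show up, check medium-only dishes for precipitates, and confirm budding by negative-stain TEM. Report vesicles per cell and per 100 µm². Only material within roughly 2–3 µm of the film is visible, and the fraction missed is unknown.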